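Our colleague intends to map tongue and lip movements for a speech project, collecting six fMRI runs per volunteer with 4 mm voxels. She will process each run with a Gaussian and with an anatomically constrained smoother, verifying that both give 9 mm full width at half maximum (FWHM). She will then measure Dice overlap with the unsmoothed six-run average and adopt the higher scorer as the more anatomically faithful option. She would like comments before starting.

Matching FWHM is customary, but even verified widths do not equalize averaging. The constrained smoother drops connections across tissue boundaries and pools fewer voxels, which may supply part of its advantage.

Her winner could also be merely the smaller loss. For uncorrected motor maps at these settings, scored as she proposes, both methods fall below no smoothing on Dice and absolute error. Her reference may itself reward lighter smoothing.

She should add an unsmoothed condition, try 3, 6, 9 and 12 mm, and exclude each scored run from its reference. Next she should filter white noise on each volunteer's grid, narrow the Gaussian until both methods leave equal gray-matter variance, and score again.

Is this certain to isolate anatomy? No. Real noise is spatially correlated, so the match is inexact, and whether the advantage survives matching remains an open question.

She should proceed with the revised comparison. If the lead persists, she should credit anatomy and use widths that also beat no smoothing. If it disappears, she should choose between the narrower Gaussian and none on Dice.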